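Less calcium can enter endothelial cells stimulated with the channel activator Yoda1 when DAPT is present. The mechanism is unknown, and DAPT is supposed to be blocking Notch. If I saw a downstream response shrink, I could easily overrate Notch.

Clodronate liposomes, injected to kill a mouse's abdominal macrophages, reach the blood and kill liver macrophages too. The biology is unrelated, but I see the same accounting error: two things change, both can affect the outcome, and only one gets named.

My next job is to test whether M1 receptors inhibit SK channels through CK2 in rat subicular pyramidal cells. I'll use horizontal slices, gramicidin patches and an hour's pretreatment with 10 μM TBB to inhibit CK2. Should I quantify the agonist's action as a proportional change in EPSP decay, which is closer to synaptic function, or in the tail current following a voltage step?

I need to ask what else my blocker can reach within each measurement. TBB is my DAPT, and the other conductances shaping an EPSP are my calcium entry or liver macrophages. If they prolong the EPSP before the agonist arrives, I could mistake a ceiling for a broken pathway.

That can happen in hippocampal pyramidal cells, where CK2 inhibitors can slow decay even after SK blockade. A proportional measure hides the shift, and TBB looks like a complete block while the agonist goes on inhibiting SK. Findings conflict across labs, so I'll check subiculum by adding TBB after apamin for 30 minutes.

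The other cases call for an independent intervention, but I can narrow the readout. I'll record tails in 1 μM TTX and 10 μM XE-991 after 100 ms steps from −50 to +10 mv, through baseline, agonist and 100 nM apamin. I'll implicate CK2 only if TBB leaves a greater share of apamin-sensitive current than vehicle does.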